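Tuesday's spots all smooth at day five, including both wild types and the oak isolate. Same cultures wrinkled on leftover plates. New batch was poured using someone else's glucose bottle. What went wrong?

The new plates most likely have too much glucose, which suppresses wrinkling. The borrowed bottle could have been 40% when your recipe assumes 20%, for example. Your cultures are fine, since they wrinkled on the leftovers.

Check the label and ask the owner how it was made, then work out your final concentration. If that matches your recipe, the next suspect is too little or a different peptone or yeast extract, because wrinkling also needs a rich nitrogen source. After that, look for another change in the batch, such as plate depth. Moisture and agar concentration usually have little effect on whether colonies wrinkle.

To settle it in one round, make one flask of base, split it, and add the borrowed glucose to one half and a freshly made stock to the other. Pour equal volumes, about 25 mL, and dry them together for two or three days at room temperature. Spot a wild type and the oak isolate on both, plus a leftover plate if you have one.

If only the borrowed glucose gives smooth spots, it's the bottle. If both wrinkle, Tuesday's batch was probably mismeasured. If neither does, go back to the previous ingredient lots.

Put your real samples on the fresh glucose plates at the same time, which may save you a week. Tuesday's spots might wrinkle late as the glucose runs down, but I wouldn't score them.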